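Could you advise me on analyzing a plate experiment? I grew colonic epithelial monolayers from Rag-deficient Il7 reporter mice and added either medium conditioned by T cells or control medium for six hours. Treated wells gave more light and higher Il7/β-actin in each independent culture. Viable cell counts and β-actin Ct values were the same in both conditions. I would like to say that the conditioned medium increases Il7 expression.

Report the increase, using ordinary treated-to-control light ratios and ΔΔCt, with independent cultures as replicates.

Extra work is needed when producer numbers change. In lymphopenic mice, restored T cells consume IL-7 and shrink the overgrown epithelium over weeks, dimming the intestine. Colonic Il7/β-actin can meanwhile climb, since normalization largely hides that loss and receptor-dependent repression apparently relaxes. Not every laboratory finds this, so check it with epithelial counts if you move into animals.

Your wells contain equal numbers of cells, so both readouts already reflect expression per cell.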